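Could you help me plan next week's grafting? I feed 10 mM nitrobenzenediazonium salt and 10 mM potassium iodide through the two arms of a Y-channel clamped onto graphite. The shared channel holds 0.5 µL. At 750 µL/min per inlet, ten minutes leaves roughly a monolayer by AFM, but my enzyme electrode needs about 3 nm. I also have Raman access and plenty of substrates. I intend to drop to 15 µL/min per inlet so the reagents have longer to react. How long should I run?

Settle the flow first, because 15 µL/min could give you another monolayer in ten minutes. The reaction that makes aryl radicals also makes iodine, which traps them with k near 10¹⁰ M⁻¹ s⁻¹. Where trapping dominates, radical concentration is about the production rate divided by k[I₂]. Slow flow lets iodine accumulate, so extrapolating from fast flow can overestimate thickness two- to threefold.

1. Divide channel volume by total flow to get residence time. You are at 0.02 seconds and propose 1 second. Start near 0.2 seconds, or 75 µL/min per inlet.

2. Most importantly, bracket the peak. Try 25, 75 and 225 µL/min per inlet for ten minutes each, extending the range if an end value wins. If you cannot finish, keep your best measured flow.

3. Compare AFM heights at the same channel position, using settings that resolve 1 nm steps. Scratch to bare graphite where holes are scarce. Raman D/G reports bonds to graphite and cannot rank multilayers.

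4. Map along the channel. A rise followed by a decline is consistent with trapping and warns against going slower. Expect the iodide side to be thinner.

5. Hold the best flow and run longer, which supplies more radicals at unchanged solution composition. The first layer forms within a minute, but allow a couple of hours for 3 nm.

6. If continuous coverage matters more than height, try about an hour at your proposed slow flow.

Should you want a model, include radical production, grafting, iodine formation and trapping, with no-slip walls. Use concentrations beside the graphite, fit the grafting and iodine formation constants to your profiles, and test against a flow left out of the fit.

The evidence covers one geometry and few slow flows, and iodine's role is inferred from kinetics and modeling, so let your own bracket decide.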